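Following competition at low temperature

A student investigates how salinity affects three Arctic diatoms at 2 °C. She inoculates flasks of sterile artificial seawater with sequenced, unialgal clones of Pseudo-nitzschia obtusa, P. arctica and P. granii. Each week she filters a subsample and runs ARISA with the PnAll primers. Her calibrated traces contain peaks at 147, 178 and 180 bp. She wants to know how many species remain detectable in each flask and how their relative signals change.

The natural first move is to count the peaks and divide each height by the total, and here that is correct. It goes wrong in natural polar samples, where PnAll also amplifies Fragilariopsis oceanica at 190 bp and may amplify other cold-water genera. These flasks, however, contain three identified clones in a sterile artificial medium. No other diatom was introduced, and every peak matches an inoculated species.

The student should therefore apply one detection threshold throughout and record the number of peaks above it as richness. Relative signal is each peak's height divided by the summed heights. For example, heights of 2,000, 1,200 and 800 would give a richness of three and shares of 50%, 30% and 20%. She can plot those shares against time and compare salinities, using flasks as replicates.

The shares refer to amplified ITS1 copies, and species may differ in copies per cell. A peak that disappears means that the species has fallen below detection, although a few cells may remain.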